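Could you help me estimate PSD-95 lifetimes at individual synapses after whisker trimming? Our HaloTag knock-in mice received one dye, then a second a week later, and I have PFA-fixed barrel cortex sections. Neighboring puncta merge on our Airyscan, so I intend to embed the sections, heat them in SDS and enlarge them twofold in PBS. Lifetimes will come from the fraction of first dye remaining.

Drop the SDS: it can release dye-bearing protein and compromise those fractions. Anchor for 1 hour in 0.033 mg/ml acryloyl-X, then polymerize in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Go straight to three 1-hour washes in pure water. Intact sections in this gel stop near twofold without cracking, whereas PBS sacrifices resolution. Results vary between labs, so first check one section's expansion, integrity and summed fluorescence. Calculate lifetimes only after subtracting local background and converting both dyes to concentrations with identically imaged standards.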